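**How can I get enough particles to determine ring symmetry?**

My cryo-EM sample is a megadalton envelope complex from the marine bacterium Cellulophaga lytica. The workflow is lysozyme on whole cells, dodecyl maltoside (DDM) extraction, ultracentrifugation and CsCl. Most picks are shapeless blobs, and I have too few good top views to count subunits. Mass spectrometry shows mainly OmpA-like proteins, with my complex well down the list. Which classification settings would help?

Fix the sample first. Those blobs may be OmpA-like proteins tethered by peptidoglycan that lysozyme missed in whole cells, and classification cannot supply more rings. Lyse with detergent first, clarify, and pellet at 140,000 × g. Resuspend in Tris buffer with 500 mM NaCl, 1% DDM, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme. Digest for 15 minutes at 37 °C, then pellet again before CsCl, leaving the freed proteins in solution. Evidence is limited to one species, so compare both orders on one batch before booking more microscope time.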